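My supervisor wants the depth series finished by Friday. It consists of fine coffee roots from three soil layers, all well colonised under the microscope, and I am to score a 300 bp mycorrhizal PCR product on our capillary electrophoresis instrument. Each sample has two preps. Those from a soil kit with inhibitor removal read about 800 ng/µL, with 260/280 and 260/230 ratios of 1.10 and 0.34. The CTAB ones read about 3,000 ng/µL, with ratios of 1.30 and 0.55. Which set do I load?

Absorbance registers whatever absorbs ultraviolet light, whether or not it inhibits polymerase. I should therefore choose by extraction method and a test reaction. The kit set will probably amplify, while the CTAB set could fail despite its better numbers. I will dilute the kit DNA by its reading divided by 20, here 40-fold, and add 2 µL to each 25 µL reaction. That probably supplies less DNA than calculated, but multicopy targets need little. Since published support is slim, I will first check for a 300 bp peak and an empty no-template trace.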